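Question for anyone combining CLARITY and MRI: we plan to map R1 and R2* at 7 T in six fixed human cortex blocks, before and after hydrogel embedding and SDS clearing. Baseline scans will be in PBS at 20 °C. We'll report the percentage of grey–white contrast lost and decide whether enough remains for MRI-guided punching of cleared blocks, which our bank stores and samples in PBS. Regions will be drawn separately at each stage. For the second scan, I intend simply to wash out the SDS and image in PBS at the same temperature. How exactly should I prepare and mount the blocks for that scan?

A cleared block keeps exchanging material with its bath, so I first wonder whether it will be stable during the scan. SDS leaves thick hydrogel slowly, and the block can change volume as it equilibrates. Thorough washing should settle both. Any lasting swelling will dilute the tissue and tend to lower relaxation rates, but your bank punches blocks in PBS, so that is part of the state you need to measure. It would matter more if you attributed the whole loss to lipid removal.

Swelling also spoils voxelwise matching, but you are redrawing regions. Refractive index matching media would alter relaxation, but you aren't using any, and temperature is matched. I do expect much of the contrast to vanish with the myelin lipids. If grey and white can no longer be outlined on the images, that answers the punching question, although the percentage would then be poorly defined.

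I'm therefore fairly sure that plain PBS is right, with ordinary preparation. Wash each block in a large excess with gentle rocking, starting at room temperature or up to 37 °C, since cold precipitates SDS. Change the buffer once or twice daily for several days, longer for thick blocks, until the washes no longer foam and the dimensions are steady. Finish overnight in degassed PBS of the baseline recipe.

Transfer the block while submerged into the same type of container used at baseline, with room for its new size. Support it loosely with plastic mesh so that it neither drifts nor gets squeezed, and match its original orientation to the field, because white matter R2* depends on fibre direction. Dislodge bubbles, fill completely and seal. Let it reach 20 °C, then shim and scan with your baseline protocol as you intended.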